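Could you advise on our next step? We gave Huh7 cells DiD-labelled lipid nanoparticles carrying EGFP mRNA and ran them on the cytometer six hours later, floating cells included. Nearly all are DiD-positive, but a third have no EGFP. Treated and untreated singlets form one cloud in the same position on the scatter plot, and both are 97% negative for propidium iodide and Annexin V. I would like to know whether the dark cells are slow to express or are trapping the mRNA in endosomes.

Both explanations are worth pursuing. Lipid nanoparticles sometimes create damaged cells with low forward scatter that hold particles, barely express, and can slip past an amine-reactive viability dye. Your scatter is unchanged, however, and propidium iodide and Annexin V mark far too few cells to explain a dark third of the culture.

Keep your gates and sample at 6, 12 and 24 hours, recording cell counts and EGFP. Dark cells turning green without cell loss would support delay. If they stay dark, follow up with an endosomal escape assay.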